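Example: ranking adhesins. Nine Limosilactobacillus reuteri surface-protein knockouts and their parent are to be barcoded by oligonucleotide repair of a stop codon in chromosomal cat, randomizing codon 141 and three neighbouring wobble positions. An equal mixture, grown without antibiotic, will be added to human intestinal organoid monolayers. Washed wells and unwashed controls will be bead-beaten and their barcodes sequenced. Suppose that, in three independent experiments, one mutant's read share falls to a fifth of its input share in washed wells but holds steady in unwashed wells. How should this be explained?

Let's put numbers on the pool. We have ten strains at about 10% each, and one drops to 2% after washing while staying at 10% without washing. Its retention relative to the others is therefore 2/98 divided by 10/90, or about 0.18. Poor growth, resistance to bead-beating or inefficient amplification should affect the unwashed wells too, so the loss is tied to washing.

Could the barcode be responsible? Changing codon 141 can alter Cat, but Cat is a cytoplasmic enzyme with no role in attachment, and we have no chloramphenicol present to make its activity matter. Suppose, generously, that a variant costs a few percent in growth per generation. Over the one or two generations of a typical adhesion assay, we lose less than a tenth, against the 80% observed, and we would see that loss in unwashed wells as well. A wash-specific fivefold effect from this substitution is implausible.

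Could we be running out of cells or binding sites? As a rough illustration, adding ten million bacteria and retaining 1% leaves 100,000, including 2,000 of our mutant. Counting noise is then about 2%, far too small to explain a drop repeated in three experiments. If binding sites saturate, competition could sharpen the difference between strains, but the mutant would still have to be worse at attaching or holding on.

We should therefore read this as an adhesion defect: the missing surface protein promotes retention on these monolayers, and the mutant is retained roughly fivefold less well than the rest of the pool. For ranking, we divide its washed-to-unwashed ratio by the parent's. The protein is a strong adhesin candidate, although it could act through aggregation or surface organisation as well as by binding the host directly. Complementation would be the natural confirmation.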